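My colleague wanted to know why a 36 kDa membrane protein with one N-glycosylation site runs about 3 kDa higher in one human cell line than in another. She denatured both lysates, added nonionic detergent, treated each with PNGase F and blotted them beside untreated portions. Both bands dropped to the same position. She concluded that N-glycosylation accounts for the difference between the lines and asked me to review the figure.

Most people would first see whether digestion abolishes the difference, and here that is the right test. Extra care is needed when Endo H is used, because the GlcNAc it leaves can keep a small membrane protein visibly above its PNGase F product. That pair also checks resolution when a claim depends on one sugar versus none. However, she used PNGase F on both samples, and both shifted, so the glycans came off whole and left no stub. Her conclusion stands, and the figure needs no additional lanes.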